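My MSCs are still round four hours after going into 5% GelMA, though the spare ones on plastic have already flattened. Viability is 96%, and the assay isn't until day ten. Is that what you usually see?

Yes, that is normal at four hours, and 96% viability says the encapsulation went well. On plastic, cells can flatten straight away, whereas inside GelMA they have to degrade and remodel the surrounding network to make room. In a 5% gel, expect the first protrusions in about one to three days and clear spreading by days three to seven, comfortably ahead of your assay.

Keep feeding every two to three days, and look again around days three and seven. Focus inside the gel, since surface cells spread sooner, and use calcein or phalloidin on a spare gel if thin processes are hard to see. Only if they are alive but still uniformly round at day seven would I change anything, starting with a roughly 25% shorter cure to loosen the network.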